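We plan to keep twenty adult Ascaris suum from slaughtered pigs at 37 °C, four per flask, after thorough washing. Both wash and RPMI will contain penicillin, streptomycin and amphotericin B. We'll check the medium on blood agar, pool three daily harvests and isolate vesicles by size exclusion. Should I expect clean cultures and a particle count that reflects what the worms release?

Your definition of clean rests on one assay covering a very diverse group. A test built around the familiar members reports the others as missing. For example, DNA markers for Western livestock strains of Staphylococcus aureus miss a separate Chinese animal lineage, so livestock strains there are undercounted.

For blood agar, the unrecognised lineage is mycoplasma, which gut worms can bring with them. You may well see blank plates and clear medium whether it is there or not. It has no wall for penicillin to attack, often tolerates streptomycin, and can enter vesicle fractions. Your count could therefore run high, by an amount nobody has measured. An endotoxin assay wouldn't warn you either.

Supplement the wash with 10 µg/mL ciprofloxacin, and keep 5 µg/mL in the medium at every change. Check each harvest with a mycoplasma luminescence kit or PCR, and pool only those negative by both that assay and agar.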